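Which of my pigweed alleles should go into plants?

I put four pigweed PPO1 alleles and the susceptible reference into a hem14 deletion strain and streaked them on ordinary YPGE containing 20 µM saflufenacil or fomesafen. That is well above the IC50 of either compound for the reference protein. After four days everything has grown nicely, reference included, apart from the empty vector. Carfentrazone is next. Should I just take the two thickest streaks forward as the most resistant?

Best answer: Don't choose yet. Your susceptible reference survived, so thicker streaks may only reflect inoculum or better complementation.

Yeast can need a few hundred times the concentration that half-inhibits the protein, and the right pH depends on the herbicide. For saflufenacil, autoclave your YPGE, let it cool, bring it to pH 3 before pouring, and add 5 mL of 100 mM DMSO stock per liter for 500 µM. Acid probably helps by keeping the molecule uncharged. Don't reuse that medium for carfentrazone, which is weaker there. Try pH 6 and 1 mL of 100 mM stock per liter, giving 100 µM.

Neither recipe is a proven optimum. Plate your reference at half, full, and double strength at both pH values, watch for crystals, and keep whichever condition leaves it barely growing. Only then compare alleles, using roughly four transformants each and solvent-only plates at the corresponding pH.

Fomesafen may be a dead end. Even 500 µM can leave yeast growing at either pH, for reasons that remain unclear. If your reference shrugs it off, answer that question with enzyme or plant tests.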